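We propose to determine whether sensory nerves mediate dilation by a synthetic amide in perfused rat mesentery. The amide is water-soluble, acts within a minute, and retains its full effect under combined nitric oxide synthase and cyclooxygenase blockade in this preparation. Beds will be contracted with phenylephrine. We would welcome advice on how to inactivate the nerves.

The natural choice is capsaicin, and inference from any such pretreatment fails if it also changes another pathway carrying the response. Capsaicin releases CGRP, which suppresses endothelial nitric oxide while prostanoids keep acetylcholine relaxation normal. Dilators that rely on nitric oxide can therefore appear neural.

Your amide, however, needs neither nitric oxide nor prostanoids, so that exchange gives little cause for concern.

I recommend ordinary desensitization with 1 µM capsaicin for 20 minutes, followed by washout, alongside time-matched vehicle beds. Match the tone, confirm that a second capsaicin challenge fails to dilate, and run your routine acetylcholine check. Then compare the amide's percentage relaxation between groups. A reduction would support sensory nerve involvement.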